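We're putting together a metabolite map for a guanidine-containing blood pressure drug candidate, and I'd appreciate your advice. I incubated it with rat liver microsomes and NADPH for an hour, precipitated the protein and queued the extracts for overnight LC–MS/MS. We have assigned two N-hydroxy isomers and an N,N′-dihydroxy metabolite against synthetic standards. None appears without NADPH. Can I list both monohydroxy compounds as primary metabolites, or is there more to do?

First find out whether either one grows in an extract with no protein left. Dihydroxyarginine can revert spontaneously to monohydroxy forms, and if your dihydroxyguanidine does too, a supposed primary metabolite could be its decomposition product. It would still depend on NADPH, so that control cannot decide the matter. I am extrapolating from sparse evidence on arginine, so test your own compound.

Prepare a new time course with an internal standard, injecting every extract promptly on an identical schedule. Park the vials at room temperature and repeat the measurement later that day, the following day and after a week, using isomer-specific transitions. Flag whichever isomer gains as the dihydroxy metabolite dwindles.

Next, obtain k from a first-order fit of the calibrated dihydroxy concentration, D, and divide the isomer's gain by D's loss to get f. Decomposition explains about f·k·∫D dt through incubation and workup, although the rate may differ before precipitation.

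List a flagged isomer as primary if it clearly exceeds that estimate and appears without lagging behind the dihydroxy metabolite. Incubate each monohydroxy standard with microsomes to establish the onward arrows.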